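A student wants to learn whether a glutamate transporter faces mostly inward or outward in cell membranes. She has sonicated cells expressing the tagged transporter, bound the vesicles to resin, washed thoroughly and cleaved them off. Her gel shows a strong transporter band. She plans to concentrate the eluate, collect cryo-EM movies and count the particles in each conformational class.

Particle images record the transporter together with everything above and below it in the ice.

1. What could undermine her classification? Affinity-only vesicles can give contrast too poor for sorting conformations, probably because small contaminants survive washing and concentration.

2. What should she do first? She should pass the eluate over a Superose 6 size-exclusion column, pool the void, concentrate it and freeze immediately. The vesicles emerge together while smaller material lags behind.

3. How can she verify the benefit, given the thin evidence? She can compare pre-column and post-column class averages, matching vesicle concentration and ice thickness.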